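A reaction calibrated in clean liquid can falter amid a real sample's other contents. When blood is extracted with a solvent such as dichloromethane before an enzyme assay for oxidized glutathione, results can read low against unextracted standards, probably because traces of solvent remain and inhibit the enzyme.

Similarly, DNA purified from cat feces can bring along substances that delay PCR. Control DNA amplifies promptly in water but late in the extract, and parasites can go undetected.

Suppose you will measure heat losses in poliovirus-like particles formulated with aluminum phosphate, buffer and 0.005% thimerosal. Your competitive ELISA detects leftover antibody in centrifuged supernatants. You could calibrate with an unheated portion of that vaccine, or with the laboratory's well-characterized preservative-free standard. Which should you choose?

One option gives sample and calibrator different surroundings, so suppression could be mistaken for a change in quantity.

| Case | Carried along | Effect of lost signal |
|---|---|---|
| Blood | Probably solvent | Too little glutathione |
| Feces | Inhibitors | Missed parasites |
| Vaccine | Thimerosal | Too much antigen |

The last row reverses because antigen is measured by the color it prevents. Heat losses could thus be concealed.

Choose the unheated vaccine. Thimerosal reaching the coated plate can lower maximum signal and alter slope, apparently by affecting coating antigen or antibody. Keep this reference at 4 °C, preservative included, and dilute it exactly like the heated samples. Fit them using its plateaus and slope, then compare midpoints to obtain the fraction remaining.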